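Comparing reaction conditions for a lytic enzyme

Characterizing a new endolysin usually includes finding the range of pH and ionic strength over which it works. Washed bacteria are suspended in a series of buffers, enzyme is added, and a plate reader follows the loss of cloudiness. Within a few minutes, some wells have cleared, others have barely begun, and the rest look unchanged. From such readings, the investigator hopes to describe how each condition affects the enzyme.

A buffer can change both when lysis starts and how fast it then proceeds. An early slope confuses these effects, because the curve often has a level shoulder before its descent. That shoulder may be invisible under good conditions and outlast a short assay under poor ones, making a working enzyme appear useless.

The chief precaution is therefore to keep watching. Allow no less than three hours, and continue if the descent is incomplete. This duration comes from limited experience, and not every endolysin shows long delays. Cut it down only once you have seen the least favorable condition run to completion.

Prepare each suspension at an optical density of roughly 0.6. Hold the enzyme dose constant, since it also affects the shoulder, and pair every buffer with an enzyme-free suspension followed throughout. Mix briefly at five-minute intervals and read once a minute, sampling faster initially if the quickest wells yield too few points. Test cysteine-dependent enzymes with and without 10 mM dithiothreitol, though a benefit does not by itself demonstrate oxidation of the enzyme.

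After allowing for the decay of each control, fit the completed curves with

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)].

Here the density falls from A1 to A2, passing halfway at t0, while τ governs the breadth of the fall. State two results for each buffer beside those of the reference condition. The lag equals t0 − 2τ, and the maximal lysis rate equals (A1 − A2)/(4τ). A curve without a shoulder has an unresolved lag, and its steepest slope is read directly. A curve that never falls shows only that no lysis occurred at that dose in that time.

Finish with two checks. Look at the original traces, because control correction can make final densities seem to differ. Then count colonies from treated and control suspensions after about one hour and three hours. Together, these samples separate postponed killing from lost activity, whereas the late sample alone conceals the delay.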